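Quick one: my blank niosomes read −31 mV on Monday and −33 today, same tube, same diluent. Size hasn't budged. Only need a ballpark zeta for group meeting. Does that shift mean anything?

No, a 2 mV shift is within normal measurement scatter. Repeat zeta readings on the same sample commonly differ by a few millivolts, and with the size unchanged there is no sign that anything has happened to your niosomes.

For group meeting, say "about −30 mV, with size stable since Monday." Put the diluent and its pH on the slide, since zeta depends on both pH and salt concentration. There's no need to rerun it.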